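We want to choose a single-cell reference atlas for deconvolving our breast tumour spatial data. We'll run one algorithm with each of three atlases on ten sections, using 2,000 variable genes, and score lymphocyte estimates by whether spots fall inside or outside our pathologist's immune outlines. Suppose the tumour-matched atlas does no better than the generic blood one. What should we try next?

Look first at how your answer key gets its negatives: they are whatever somebody didn't mark. When a key is built that way, anything its maker overlooked becomes a wrong answer, and a test loses points for finding it.

Your key is the set of outlines. If the tumour atlas reveals lymphocytes beyond them, its score falls, and you might discard the better reference. Pathologists can leave out entire dense infiltrates, so audit the labels before trying a fourth atlas.

For each atlas, collect the unmarked spots whose estimates exceed that slide's upper quartile plus 1.5 interquartile ranges. Pool these candidates, then add as many random other spots and some outlined ones. Have a second pathologist grade shuffled, spot-sized crops from 1 to 3 for infiltration, without knowing their groups or estimates. Use a one-sided rank-sum test to ask whether candidates exceed the random spots. Grades resembling the random spots suggest real false positives, and justify more work on the atlases. Grades above them, and resembling outlined spots, indicate omissions, in which case correct the individually reviewed labels and score all three atlases again.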